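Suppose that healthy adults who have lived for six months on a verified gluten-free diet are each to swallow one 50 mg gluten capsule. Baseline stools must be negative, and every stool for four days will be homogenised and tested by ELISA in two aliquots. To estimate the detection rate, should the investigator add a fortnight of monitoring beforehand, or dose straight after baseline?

Missing a brief signal between samples is little threat, since every stool is tested. The subtler matter is that a negative baseline is being accepted as a clean start. Where excretion stops and resumes, an earlier intake can hide behind such a result and inflate the next one's detection rate. Gram amounts of gluten can do this, reappearing after negative days, a week or more later, at levels like those from 50 mg.

That requires a recent earlier intake, however, and these volunteers have had none for six months. Another fortnight would have nothing to clear. The investigator should dose straight after baseline and credit positives at about 0.5 to 3 days to the capsule.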